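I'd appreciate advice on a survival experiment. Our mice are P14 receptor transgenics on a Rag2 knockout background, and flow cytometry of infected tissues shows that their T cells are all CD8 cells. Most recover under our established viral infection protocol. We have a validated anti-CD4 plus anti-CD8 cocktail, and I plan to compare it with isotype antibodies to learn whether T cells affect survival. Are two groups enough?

Randomize the mice between cocktail and isotype, as you planned, with enough in each group to detect the smallest survival difference you care about.

Combined depletion can mislead when an animal has two subsets and removing one leaves the other to mount a harmful response. Losing both may then be safer than losing either. That reversal appears in some circumstances and not others, so you would check with single depletions if you moved to mice carrying both subsets. Your animals have only CD8 T cells. An anti-CD8 group would duplicate the cocktail's T cell depletion, and an anti-CD4 group would have no T cells to lose.

Reserve a few mice to confirm depletion in the infected organ, and keep dosing through recovery. Compare the two survival curves with one log-rank test at 0.05, and report the survival difference with its confidence interval. Record weights daily and measure tissue virus at about three weeks, remembering that those samples represent survivors. Your conclusion will apply to the CD8 cells of this transgenic line.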